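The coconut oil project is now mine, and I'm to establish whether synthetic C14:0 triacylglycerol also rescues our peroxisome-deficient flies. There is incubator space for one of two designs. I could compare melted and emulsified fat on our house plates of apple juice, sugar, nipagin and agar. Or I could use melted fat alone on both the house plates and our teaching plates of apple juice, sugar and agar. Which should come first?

What strikes me is that the first design holds constant an ingredient that could worsen the defect. If a background stress and a mildly harmful treatment together outweigh the treatment's benefit, every version of that treatment may fail, however well I deliver it.

My mutants have damaged mitochondria, and nipagin can damage them further. I don't know that this is the mechanism, but the preservative can conceal rescue by this synthetic fat without stopping coconut oil from working. Two failures on house plates would tempt me to abandon an active compound. Its high melting point makes an emulsion appealing, yet doesn't show that delivery is a problem.

I'll take the second design, pouring both recipes fresh so that only nipagin differs. Each gets plain paste, the fat at one dose, and 5% coconut oil, for mutants and healthy larvae alike. I'll set up five plates of 25 first-instar larvae per condition, note any mould, and compare the fat's advantage over plain paste between recipes. The emulsion can wait until I know whether the fat fails without nipagin.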